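A structural biologist naturally trusts a native gel to show whether a complex is intact. After chemical cross-linking, however, a complex that remains assembled in solution can run as halves, possibly because electrophoresis separates a weakened interface. Good material then gets thrown away.

Cell culture offers a relative. When a protease repeatedly collects cells from heart fragments in serum-free medium, yields can plunge, probably because it strips the coating that new cells need for attachment. In both, the procedure apparently undoes an attachment and the sample takes the blame.

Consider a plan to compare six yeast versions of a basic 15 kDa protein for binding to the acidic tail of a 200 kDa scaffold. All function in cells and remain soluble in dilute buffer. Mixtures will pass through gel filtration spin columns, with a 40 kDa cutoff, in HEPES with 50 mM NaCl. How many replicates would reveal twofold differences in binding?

Binding is being measured after a step that removes whatever lets go. Any loss there recurs in every replicate, so repetition cannot correct it. The spin column stands in for the gel, and salt for the protease, although salt screens charges and digests nothing. If these contacts are electrostatic, all six might read near zero and be judged equally poor. A quick spin may spare them, so this remains a suspicion.

Settle it before choosing a replicate number. On conventional columns, a working charge-driven complex can survive 5 mM NaCl but mostly separate at 10 mM, a limit established for only one pair. Begin with proteins and columns in 20 mM HEPES, 5 mM NaCl, pH 7.2, and compare 10 and 50 mM. Free basic protein may adsorb, which is acceptable, so measure what emerges with the scaffold against scaffold-free controls. Confirm binding by thermophoresis at equally low salt, then calculate replicates from the pilot's scatter.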